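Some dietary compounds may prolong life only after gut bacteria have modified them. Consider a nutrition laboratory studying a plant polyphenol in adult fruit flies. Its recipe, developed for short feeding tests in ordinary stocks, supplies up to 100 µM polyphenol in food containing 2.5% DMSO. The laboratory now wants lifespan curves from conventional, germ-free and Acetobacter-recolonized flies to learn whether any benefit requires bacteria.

The recipe must change before the flies are set up. Germ-free adults can die within days on 2.5% DMSO that conventional adults withstand. Those deaths could conceal a benefit, making the polyphenol seem to need bacteria. Adding solvent-free vials would only reveal that the experiment had been lost.

1. Design around 0.25% DMSO for all doses and groups, including fresh conventional flies.
2. Divide each dose by the solvent fraction to find its stock. Here, 100 µM divided by 0.0025 gives 40 mM, added at 250 µL per 100 mL of food.
3. Confirm that this stock dissolves before filter sterilizing it. If it does not, lower the top dose.
4. Pilot vehicle against solvent-free food in germ-free flies, ideally for the whole lifespan, scoring the sexes separately.
5. Include both controls in all three conditions, since restoring bacteria does not guarantee tolerance.

The starting level rests on one strain and is not proven harmless. Wherever the two controls diverge, lower DMSO and repeat. Once they agree, calculate each group's lifespan change relative to its own vehicle, and compare those changes.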